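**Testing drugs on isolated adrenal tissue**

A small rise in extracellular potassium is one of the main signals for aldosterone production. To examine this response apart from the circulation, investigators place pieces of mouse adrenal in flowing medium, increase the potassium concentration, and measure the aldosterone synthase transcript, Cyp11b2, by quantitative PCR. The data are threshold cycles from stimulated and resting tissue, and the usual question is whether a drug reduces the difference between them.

The most consequential decision is made when ordering the animals: they should be female. A 90-minute step from 3 to 5 mM K+ raises the transcript about twofold in female fragments but produces no detectable increase in male fragments. Choosing males to avoid the estrous cycle can thus remove the very response under investigation. Experience with living mice gives no warning, since both sexes raise aldosterone when fed extra potassium.

The procedure has six steps.

1. Allow about six C57BL/6 females, aged eight weeks, per treatment. Include vehicle and a 10 nM tacrolimus group, in which induction should disappear.
2. Provide a potassium-deficient diet (under 0.02%) the night before. It probably lowers resting expression, but whether it is required is unknown.
3. Trim and quarter the adrenals. Assign one whole gland's pieces to stimulation and the other's to control.
4. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min. Allow 30 minutes at 3 mM K+, followed by 60 minutes with drug or vehicle.
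5. Continue treatment for 90 minutes more, with the stimulated gland at 5 mM and the control at 3 mM.
6. Subtract the reference Ct from the Cyp11b2 Ct for each gland. The stimulated value minus the control value is ΔΔCt, and fold change is 2^(−ΔΔCt). Compare treatments on the ΔΔCt scale.

Begin with vehicle alone and look for a shift of about one cycle. If the standard deviation is s, detecting a difference of d cycles with 80% power takes approximately 16s²/d² mice per group. A flat pilot calls for checking sex and diet before intensifying the stimulus.

The sex difference rests on sparse evidence, has no established mechanism, and should not be assumed in human tissue. Other strains or stimuli may allow males to respond. Test this beside female positive controls, and keep the sexes separate in the analysis.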